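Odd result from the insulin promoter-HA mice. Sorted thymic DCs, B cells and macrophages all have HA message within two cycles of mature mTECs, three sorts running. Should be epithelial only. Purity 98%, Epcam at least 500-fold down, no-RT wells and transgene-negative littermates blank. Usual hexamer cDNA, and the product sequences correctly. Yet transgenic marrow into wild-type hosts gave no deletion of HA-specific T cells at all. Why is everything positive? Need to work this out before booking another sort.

My best bet is that you're detecting transgene RNA that doesn't make HA protein, plausibly antisense. Hexamers copy both strands and noncoding transcripts, all of which give the correct product sequence. Your controls argue strongly against DNA or epithelial carryover. The chimeras suggest that marrow-derived cells make no meaningful antigen, but those cells can still contain transgene RNA.

- Antisense or read-through transcription from the insertion site or tandem array is likeliest, since it would bypass the insulin promoter. Lines sharing a promoter can differ, so this needs testing in yours.
- Genuine but trivial promoter leak comes second, especially if mTEC Cqs are also in the thirties. Compare raw values, using islets as a positive control.

Hold off on the sort. Use leftover RNA for separate strand-specific RT reactions at about 55°C with a thermostable enzyme. Your reverse primer copies sense RNA, and your forward primer copies antisense. Include a no-primer reaction, because self-priming can undermine strand specificity, and switch to tagged primers if that background is substantial. Use standard curves to estimate sense copies and their share of the total in each population. On existing cDNA, run an amplicon in the transgene promoter, upstream of the normal start site. Transgenic spleen should provide plenty of material to validate the assays.

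Antisense or upstream signal in all populations, with excess sense HA in mTECs, would support the first explanation. Confirm by in situ hybridisation for sense HA alongside mTEC and DC markers. If that's ambiguous, 5' RACE will locate the starts.

Should you find properly initiated message everywhere, culture splenic DCs from the chimeras with HA-specific T cells, including a peptide-pulsed control. Thymic DCs from intact transgenics could mislead you because they acquire antigen from mTECs.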